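A cereal breeder would naturally assume that cold-hardened leaves are ready for a hardiness test. However, their fluorescence after freezing and thawing predicts winter survival poorly. Leaves gathered after weeks of frost do better, possibly because their membranes need that experience to reflect the whole plant's tolerance.

A behavioural scientist might likewise overlook housing. Some mice acquire fear more readily after watching others receive tones and shocks, but isolation beginning a day before watching weakens their later learning, for unknown reasons. Both measurements depend on life before the test.

Try the following exercise.

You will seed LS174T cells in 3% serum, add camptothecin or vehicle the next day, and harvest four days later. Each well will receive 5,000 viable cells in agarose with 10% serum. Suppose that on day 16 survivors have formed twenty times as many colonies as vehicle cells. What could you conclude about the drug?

The solution begins with the reference group, whose preparation can set its performance long afterwards. The culture flask corresponds to the field or home cage. If it lowers the denominator, a spectacular ratio could arise without survivors exceeding ordinary parental cells at all.

LS174T is known to form almost no colonies after five days in 3% serum, and 10% in the agarose does not repair this. The cause is unknown. You could therefore claim increased growth only under this preculture condition. To go further, retain the matched pair and add untreated cells grown in 10% from seeding, preferably with a treated partner. Report differences in colony efficiency within each serum level, because ratios are unstable near zero. A broader gain needs an increase at both.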